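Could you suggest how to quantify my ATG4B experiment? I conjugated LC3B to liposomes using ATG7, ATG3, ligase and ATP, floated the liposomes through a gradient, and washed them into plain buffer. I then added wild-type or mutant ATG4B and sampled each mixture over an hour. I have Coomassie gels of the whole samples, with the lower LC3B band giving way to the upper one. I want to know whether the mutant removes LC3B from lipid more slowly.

Measure both bands directly in each lane you already have, subtract local background, and calculate:

**% lipidated = 100 × lower band / (lower band + upper band).**

That ratio can mislead when a sample comes straight from a conjugation reaction. ATG7 and ATP produce soluble AMPylated LC3B, which can run with LC3B-II and inflate the lower band. Such samples call for separate pellet and supernatant measurements and a no-ATG3 control.

Your flotation and wash, however, removed the soluble intermediate along with the ATP needed to make more. Adding ATG4B cannot regenerate it. Your lower band therefore represents lipidated protein, and another spin is unnecessary.

Make sure the bands lie within the linear range of the stain, then divide each percentage by its time-zero value. Plot the fraction remaining against time and fit the early, approximately straight portion. Compare those slopes at equal protease concentrations across independent reactions. A consistently shallower decline for the mutant means that it delipidates LC3B more slowly under your conditions.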